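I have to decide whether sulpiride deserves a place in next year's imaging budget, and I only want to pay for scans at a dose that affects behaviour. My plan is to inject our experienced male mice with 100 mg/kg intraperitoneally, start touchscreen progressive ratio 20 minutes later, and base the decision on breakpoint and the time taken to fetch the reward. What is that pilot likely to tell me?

I expect neither measure to shift clearly, which would tempt me to drop an active drug. This regimen cuts movement around the chamber by roughly 30%, and my chosen scores miss it.

So I need front and rear beam breaks per minute from those same sessions. I'll express each rate and task score as a percentage change from that mouse's vehicle value, then compare the changes with confidence intervals. If activity alone clearly falls, I'll record reduced activity with no detected performance change at this dose and delay, and keep sulpiride in the budget.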